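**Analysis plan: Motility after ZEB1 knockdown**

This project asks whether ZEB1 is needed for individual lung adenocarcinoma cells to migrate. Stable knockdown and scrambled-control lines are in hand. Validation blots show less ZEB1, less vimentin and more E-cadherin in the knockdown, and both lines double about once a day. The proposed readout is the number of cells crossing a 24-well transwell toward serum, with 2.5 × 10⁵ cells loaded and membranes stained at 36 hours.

The rise in E-cadherin matters most here, because it suggests that the knockdown cells are stickier. At the proposed load, even a well-dispersed suspension could regroup and stay above the pores. We would then see the expected fall in migration whether single cells had become slower, stayed the same or sped up. The design is amended as follows.

1. **Reduce the load.** The main comparison will use 2 × 10⁴ cells per insert. Multiplying cell number by footprint and dividing by membrane area gives roughly one-tenth coverage for 15 µm cells on 0.33 cm². The original load would exceed a full layer.
2. **Keep a dense arm.** Companion inserts will receive 2 × 10⁵ cells from the same suspensions to measure migration under crowding.
3. **Shorten the incubation.** We will try 4, 8 and 16 hours with both lines, all below the doubling time. Tops will be photographed before wiping. The endpoint will be the first time that yields usable counts while both sparse populations remain largely single.
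4. **Protect the sparse design.** If few knockdown cells cross, we will score the full underside and set up more inserts before considering a heavier load or longer wait.
5. **Keep the ratios separate.** For every independent experiment, density and time, we will calculate R = migrated knockdown cells ÷ migrated control cells, and compare densities at equal durations.
6. **Apply a fixed decision rule.** If R is similarly below one at both densities, crowding is unlikely to explain the defect. If R changes with density, both values will be reported, and conclusions about individual cells will rest on the sparse arm.
7. **Measure stickiness directly.** Dissociated cells will be shaken for 15 minutes at about 80 rpm in a nonadhesive dish, and clusters exceeding ten cells will be tallied.

Dense assays do not always mislead, and support for true reversals is limited. Running both arms will show whether density matters for this pair. The sparse arm will not address collective migration.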